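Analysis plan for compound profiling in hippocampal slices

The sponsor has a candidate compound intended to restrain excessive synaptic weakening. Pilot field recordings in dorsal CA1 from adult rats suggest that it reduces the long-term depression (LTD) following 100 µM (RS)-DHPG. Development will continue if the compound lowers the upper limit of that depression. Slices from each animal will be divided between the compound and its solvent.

Rationale. Repeating the pilot with more slices would not settle the decision. In dorsal CA1, the EC50 for DHPG-induced LTD is roughly 120 µM, so 100 µM yields half the maximum or a little less. A compound that only shifted the curve rightwards would look effective there while leaving the limit intact. Reaching that limit ordinarily takes about 1 mM.

Concentrations. Within each arm, individual slices will receive a single ten-minute exposure to 0, 10, 30, 100, 300, 1,000 or 3,000 µM DHPG. The top two solutions require about 3.7 and 11 mg per 20 mL. They will be made freshly in saline, avoiding dilution by aqueous stock, and their pH will be checked.

Tissue. Only the first four complete slices from the dorsal end will be eligible, all cut in the same way.

Outcome. Input/output curves spanning one to ten times threshold will be collected before DHPG and after 40 minutes of washout. Field EPSP slope will be regressed on fibre volley amplitude to control for fibre recruitment, giving LTD (%) = 100 × (1 − gradient after / gradient before).

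Model. Each arm will be described by LTD = maximum × C^h / (EC50^h + C^h), with C the DHPG concentration and the Hill slope h estimated. One extra sum-of-squares F test will assess a shared maximum, and another a shared EC50.

Decision. A lower maximum will meet the sponsor's criterion, whereas a higher EC50 alone will be reported as reduced sensitivity. Support for the expected concentration range is limited, and the compound may move it. If LTD is still rising between 1 and 3 mM, or the plateau is poorly constrained, the limit will be declared undetermined.

Controls. DHPG's selectivity at millimolar concentrations is not established. Fibre volleys must remain stable, and combined mGlu1 and mGlu5 antagonists must prevent the depression in additional slices.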